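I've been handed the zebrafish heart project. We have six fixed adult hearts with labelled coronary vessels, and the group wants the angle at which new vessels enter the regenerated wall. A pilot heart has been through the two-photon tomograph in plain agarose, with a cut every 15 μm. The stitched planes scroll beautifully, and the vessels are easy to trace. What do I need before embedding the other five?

My angles will depend on lateral position across many cuts, so I need an independent reference. Neighbouring planes can match while the stack drifts by up to a few hundred microns, mostly one way. Registering on tissue could straighten vessels that really slant.

Spheres solve this, because all their cross-sections share one lateral centre. I'll mix 90 μm fluorescent agarose beads into the embedding medium, aiming for a few hundred per plane, then fit their centres and link nearest neighbours across cuts.

For each bead shared by planes i and j, the residual is r = (x_i − x_j) − (d_i − d_j). I'll find all offsets d together by minimising Σr²/(σ_i² + σ_j²), where σ is the centre uncertainty, with one plane fixed at zero. I'll repeat for y, subtract the offsets before tracing, and confirm that held-out beads stand upright.

That drift figure comes from one instrument, so I'll plot our own offsets against depth. The pilot has no reference, so its angles stay provisional.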